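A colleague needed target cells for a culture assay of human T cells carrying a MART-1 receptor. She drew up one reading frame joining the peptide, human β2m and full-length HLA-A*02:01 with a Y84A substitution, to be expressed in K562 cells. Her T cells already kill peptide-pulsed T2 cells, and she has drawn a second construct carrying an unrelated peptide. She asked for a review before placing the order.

The heavy chain is human throughout, including α3, and it is paired with human β2m. That makes this a conventional single-chain trimer, in which Y84A is an established way to let the peptide linker leave the groove.

I would hesitate if HLA-A2 α1 and α2 were joined to H-2Kb α3 and tethered to mouse β2m. In that chimera, either Y84A or a disulfide trap can give no response from a proven receptor. The better starting point there is human β2m with native Y84 and H74L, although it is unclear which feature matters. Her molecule contains no mouse component, so that concern gives her no reason to redesign it.

She should order both constructs as drawn. After transduction, she should stain for HLA-A2, sort the two lines to similar expression, and compare killing and cytokine release, with pulsed T2 cells as the positive control. A response confined to the MART-1 line will show specific recognition of the displayed peptide, though it will say nothing about natural processing.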